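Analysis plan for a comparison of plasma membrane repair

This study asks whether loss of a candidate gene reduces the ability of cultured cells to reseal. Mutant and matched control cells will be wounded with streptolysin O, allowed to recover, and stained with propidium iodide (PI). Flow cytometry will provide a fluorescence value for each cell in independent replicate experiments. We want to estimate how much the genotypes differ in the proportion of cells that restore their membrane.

Each fluorescence value reflects how much dye entered a cell after recovery. Sealed cells resemble unwounded ones, and open cells become bright. Partly sealed cells take up a small amount, appearing as a displaced dim peak or an intermediate group. The customary valley gate would count many as repaired, while one mild dose read at five minutes could give slow cells time to finish. Our primary comparison will therefore use a tight gate, brief repair and a range of doses.

1. We will bind toxin for five minutes on ice at 50–300 ng/ml, adjusted for the batch. Both genotypes will have no-toxin and calcium-free controls.
2. Cells will spend one to two minutes at 37 °C with calcium before returning to ice. A parallel five-minute set will help separate delayed from persistent failure.
3. PI will then be added for five minutes. Adding it earlier would label cells that subsequently reseal.
4. The gate will sit at the 99th percentile of the no-toxin negative peak, omitting already dead cells. We will examine each genotype's baseline and never move the gate between doses.
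5. At every dose, incomplete resealing will be calculated as 100 × (P − P₀)/(100 − P₀). P is the percentage above the gate with toxin, and P₀ is the percentage without it.
6. We will overlay histograms, record the dim peak's median, and tabulate intermediate and bright cells separately, defining bright by the calcium-free peak.
7. Interpretation will focus on doses where controls mostly reseal but are starting to fail.
8. We will require similar calcium-free permeabilization, including at a nonsaturating dose, because unequal wounding can imitate defective repair.

The supporting evidence is narrow, other laboratories report mixed outcomes, and the separate contributions of gate, time and dose are unknown. We will therefore check our conclusion by imaging attached cells.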